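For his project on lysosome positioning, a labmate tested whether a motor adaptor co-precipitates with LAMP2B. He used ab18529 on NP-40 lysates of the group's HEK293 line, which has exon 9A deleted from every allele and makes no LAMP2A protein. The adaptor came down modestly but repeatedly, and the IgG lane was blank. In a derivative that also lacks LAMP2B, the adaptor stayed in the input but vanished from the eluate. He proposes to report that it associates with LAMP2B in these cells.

His conclusion is sound. Pulldowns with ab18529 become hard to interpret when the lysate contains LAMP2A, because the antibody can recover that isoform along with its associates, such as CD63 and Alix. In such cells, a modest band calls for a LAMP2A blot of the eluate and, if that is positive, a repeat in a LAMP2A knockout.

His starting line makes no LAMP2A, so there is none to carry the adaptor onto the beads. A parallel anti-LAMP2A pulldown or further gene editing would add nothing, and his controls can be read in the ordinary way. The blank IgG lane argues against general sticking to beads or immunoglobulin. Losing the band when LAMP2B is removed, while the adaptor is still expressed, shows that recovery depends on the intended target.

He should write up the result as planned, showing the input, IgG and eluate lanes and stating both genotypes. "Associates with" is the right wording, since co-precipitation from a lysate does not establish direct contact between two proteins.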